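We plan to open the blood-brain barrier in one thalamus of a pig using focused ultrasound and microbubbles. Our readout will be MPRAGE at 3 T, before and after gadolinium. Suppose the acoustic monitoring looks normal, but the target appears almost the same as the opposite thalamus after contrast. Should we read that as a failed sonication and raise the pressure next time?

Not yet. In macaque deep gray matter at 3 T, openings barely visible on MPRAGE can form distinct foci on T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), perhaps because it darkens flowing blood or responds more strongly to faint leakage. In pigs, treat a missed opening as a risk to test.

Add post-contrast SPACE, starting at TR 700 ms and TE 6.4 ms. Results differ between labs, so compare both scans over two to four sessions at matched resolution, alternating their order. Hold the pressure steady until you have looked with both.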